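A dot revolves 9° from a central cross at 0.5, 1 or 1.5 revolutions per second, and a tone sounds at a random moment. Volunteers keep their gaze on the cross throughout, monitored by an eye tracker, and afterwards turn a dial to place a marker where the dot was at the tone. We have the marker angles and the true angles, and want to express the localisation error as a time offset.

The usual approach accepts any rate below the attentional limit of roughly 2 rev/s and reads responses as perceived positions. Its flaw appears when the response is a saccade to the moving dot. The eye then lands at gain times radius, and gain declines with speed, so holding it near 0.85 requires 2πRf to stay below about 20°/s, for radius R and rate f.

Here, gaze remains on the cross and the answer comes from a dial. No saccadic gain enters the data, so we can derive the ordinary analysis using all three rates.

Let the dot's angle at the tone be θ, measured in the direction of motion. It advances 360f degrees each second. Someone who registers its position τ seconds later reports θ + 360fτ, plus a constant bias b and noise. Subtracting θ leaves an expected error of b + 360fτ.

Therefore, calculate each volunteer's circular mean error at each rate and regress it on 360f. The slope estimates τ in seconds, with positive values indicating reports ahead of the dot.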